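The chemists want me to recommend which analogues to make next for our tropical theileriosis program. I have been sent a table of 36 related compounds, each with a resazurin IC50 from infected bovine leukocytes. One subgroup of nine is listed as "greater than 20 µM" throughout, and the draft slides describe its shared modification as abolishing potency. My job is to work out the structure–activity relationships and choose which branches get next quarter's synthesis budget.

Every potency in this table is a host-cell measurement. If I build on it, I may steer the chemistry toward killing leukocytes. Those nine analogues could be reducing Theileria as strongly as buparvaquone while their hosts grow on for days. The modification might have removed only toxicity. There is little precedent to give me odds, so I need parasite counts before cutting a branch.

I will request all 36 at 10 µM for 48 hours, alongside vehicle and buparvaquone (50 ng/mL). After DAPI and H3K18me1 staining, we will tally parasite nuclei in at least 50 cells per condition, across three experiments, and record host numbers.

My new activity column will be 1 − (treated nuclei per cell / vehicle nuclei per cell), with hits lying beyond three standard deviations of vehicle. Lower doses will rank those hits, and another infected line will confirm them. Anything that also reduces host numbers goes onto uninfected cells.

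The budget should follow that ranking. Meanwhile, the slide must say that the subgroup's antiparasitic activity is undetermined.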